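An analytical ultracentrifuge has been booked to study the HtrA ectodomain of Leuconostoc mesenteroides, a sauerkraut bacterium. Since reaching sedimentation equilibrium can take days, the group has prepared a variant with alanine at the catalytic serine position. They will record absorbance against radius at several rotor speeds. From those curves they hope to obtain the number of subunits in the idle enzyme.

Put wild-type ectodomain in the rotor and take the answer from it, with the variant in neighboring cells for comparison. The reason follows from how the gradient forms.

At equilibrium, sedimentation balances diffusion. For one ideal species,

M = [2RT / ((1 − v̄ρ)ω²)] × d(ln c)/d(r²),

where R is the gas constant, T absolute temperature, v̄ partial specific volume, ρ solvent density, ω angular velocity, and c concentration at radius r. The subunit count is M divided by the sequence mass.

Shape drops out, but M still depends on how the loaded chains associate. Ser→Ala can shift an HtrA from monomers to mostly hexamers, so an excellent fit may describe only the mutant. Trapped peptides or altered conformation could be responsible. Refolding addresses the peptides, whereas only restoring serine removes the substitution. Hence the procedure is as follows.

1. Make both constructs with the same tag and termini. Purify them natively by nickel affinity and gel filtration, collecting every peak.
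2. Check that the wild type is full length and digests β-casein (10 µM each, 37°C). Hold a substrate-free aliquot for the planned run time and inspect it by SDS-PAGE. A weakly active enzyme may last.
3. Spin both without substrate at matched concentrations, such as 10, 50 and 200 µM where the optics allow, between about pH 6 and 9.
4. Calculate the count. Mass rising with concentration suggests association, and upward curvature of ln c against r² calls for a mixture model. Do not fix the count at three, because Gram-positive ectodomains can be monomers.
5. Rechromatograph separated peaks to detect slow exchange, and check the recovered wild type for cleavage.
6. Report the intact wild-type value, listing variant-only species as mutant-associated. If no intact wild type can be measured, the assignment stays provisional.

The mutation effect has been demonstrated in just one HtrA, and your paired cells will test it here. Anchored or substrate-bound enzyme may assemble differently.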